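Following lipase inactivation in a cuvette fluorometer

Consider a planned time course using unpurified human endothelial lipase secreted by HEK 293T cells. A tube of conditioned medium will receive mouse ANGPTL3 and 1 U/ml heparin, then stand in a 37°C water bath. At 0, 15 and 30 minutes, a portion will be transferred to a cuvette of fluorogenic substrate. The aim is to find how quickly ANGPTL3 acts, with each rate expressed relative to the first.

A falling curve from this tube cannot establish that ANGPTL3 acts at all. The lipase loses activity spontaneously at 37°C, and this concentration of heparin can reduce its half-life by about 40%, through an unknown mechanism. The same concentration blocks ANGPTL3. A steep decline is thus compatible with an idle inhibitor.

The experiment requires four tubes drawn from one cool stock: enzyme alone, enzyme with heparin, enzyme with ANGPTL3, and enzyme with both. Sample all four on the same schedule, staggering their starts if only one cuvette can be read at once. At each time and heparin level, calculate:

Inhibition = 1 − (rate with ANGPTL3 / rate without ANGPTL3).

This ratio removes the decay shared by each pair, although it cannot undo the blockade. The stock should therefore be harvested with 0.1 U/ml heparin and diluted to 0.008 U/ml in the incubation, a level that preserves inhibition. Take the speed of ANGPTL3 action from the pair without added heparin, and use the other pair to assess the blockade.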